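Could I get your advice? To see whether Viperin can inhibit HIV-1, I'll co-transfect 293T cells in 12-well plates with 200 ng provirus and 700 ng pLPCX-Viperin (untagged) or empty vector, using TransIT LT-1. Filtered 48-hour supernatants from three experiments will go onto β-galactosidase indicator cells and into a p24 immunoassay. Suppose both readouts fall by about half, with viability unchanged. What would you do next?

A cell that takes up your complexes will usually receive both plasmids, so Viperin accumulates on its endoplasmic reticulum and lipid droplets while Gag is being made, and remains there throughout budding. The indicator cells then meet filtered virus with little else likely to affect them. Since p24 and infectious titre fall together, the producers are releasing about half as much virus, with roughly unchanged infectivity per particle.

Those producers may contain more Viperin than an interferon-stimulated macrophage or T cell does. That would matter for a claim about natural restriction if inhibition disappeared at endogenous levels. However, Viperin is very strongly induced by interferon, particularly in macrophages, so a large excess should not be assumed. You are also asking whether it can inhibit HIV-1, which ectopic expression is suited to answer.

The cell also has to make an extra protein that the empty-vector control does not, and could express less provirus while remaining viable. Your control already matches DNA load and promoter competition, so the burden of one modestly sized protein would have to halve output by itself. That is not my leading explanation, although Viperin's own activity could affect expression as well as release, and the producer lysates will distinguish these.

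I would accept this as modest, roughly twofold inhibition of virus production in 293T cells, and next locate the affected step. Titrate Viperin from 0 to 700 ng with total DNA held constant, include a small amount of a reporter plasmid, and blot lysates for Viperin and Gag alongside pelleted virions. Steady cellular Gag with less released p24 would indicate an assembly or release defect, lower Gag alone would indicate reduced viral expression or Gag stability, and a parallel fall in the reporter would indicate a general effect. Adding interferon-treated macrophage lysate to the blot will place your doses in context before you move on to other isolates or knockout in natural target cells.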